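To learn whether a protein must form droplets to work, people make a version that can't. With TDP43, replacing all the aromatic residues in its disordered segments stops droplets and impairs RNA splicing. But two tryptophans assist splicing separately. Change only the phenylalanines, and droplets disappear while splicing largely survives.

Immunologists face something similar when they deplete Sec22b to cut a supply route from the endoplasmic reticulum. Certain endosomes that help present antigens can also dwindle, possibly because their cargo goes astray, so the route's importance may be inflated. In both examples, the tool reaches beyond its target because functions share components.

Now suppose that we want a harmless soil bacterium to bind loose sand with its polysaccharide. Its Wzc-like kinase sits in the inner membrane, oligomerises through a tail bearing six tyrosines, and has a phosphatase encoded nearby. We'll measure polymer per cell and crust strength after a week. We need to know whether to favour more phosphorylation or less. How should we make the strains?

Your first thought may be to swap those tyrosines for phenylalanine. But they sit where the protein both receives a signal and assembles, and damage to a shared component is easily attributed to just one use. Phosphorylation is our intended target, like the droplets or the supply route. Assembly is the bystander, like the tryptophans' other job or the endosomes. A crumbly crust might send us towards more phosphorylation when we needed less.

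That's because phenylalanine can imitate the phosphorylated tail, probably by breaking the same hydroxyl contact. And a smaller substitution, which works for TDP43, is no guarantee here, since even one replacement can lower output.

So we leave the tail untouched. We change the catalytic Walker A lysine to alanine, delete the phosphatase in another strain, and combine the changes in a third. We quantify polymer against the parent and blot for kinase and phosphotyrosine. If the dead kinase makes more, the deletion makes less and the double matches the dead kinase, we favour less phosphorylation. If the first two results are reversed, we favour more.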